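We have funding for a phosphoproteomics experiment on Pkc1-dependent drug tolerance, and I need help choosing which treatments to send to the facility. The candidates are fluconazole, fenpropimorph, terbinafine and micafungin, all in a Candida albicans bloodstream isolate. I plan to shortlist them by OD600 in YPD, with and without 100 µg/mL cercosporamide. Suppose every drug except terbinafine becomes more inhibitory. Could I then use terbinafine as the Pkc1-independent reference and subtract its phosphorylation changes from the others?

The usual approach is to let the most selective inhibitor sort the drugs, and its flaw is that an inhibitor can fail with one partner while working with the rest. Cercosporamide does this in a clinical C. albicans isolate in YPD, at your concentration. It enhances fluconazole and fenpropimorph, but not their fellow ergosterol synthesis inhibitor terbinafine. Staurosporine enhances the whole trio. Moreover, laboratory strains become hypersensitive to terbinafine without PKC1 and regain tolerance with it. By subtracting the terbinafine response, you could discard the very signals you are paying to find.

Success with your other drugs offers no protection. The failure might come from an inactivating interaction between the compounds or from an off-target effect such as reduced terbinafine uptake, and either could leave the other pairings working.

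Here is how I would make the shortlist.

1. Keep cercosporamide for fluconazole, fenpropimorph and micafungin, where it is a sound choice.

2. Test terbinafine at 2 µg/mL with staurosporine at 37.5 ng/mL. Grow the cells in YPD at 30°C for 48 hours before reading OD600.

3. Since the discrepancy is established for just one isolate, compare the inhibitors directly in yours. Place vehicle, cercosporamide and staurosporine on one plate, with and without terbinafine. Confirm that each compound alone permits most growth, and lower its dose if it doesn't.

4. Normalize each terbinafine treatment to its own antifungal-free wells. Less relative growth with an inhibitor than with vehicle indicates enhancement. If either inhibitor shows it, keep terbinafine among the candidates for Pkc1-dependent tolerance.

5. Establish the classification by comparing the isolate with PKC1 deletion and restored derivatives, because staurosporine inhibits too many kinases to assign the effect by itself.

For now, budget for terbinafine as a test treatment, and take the subtraction out of your analysis.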